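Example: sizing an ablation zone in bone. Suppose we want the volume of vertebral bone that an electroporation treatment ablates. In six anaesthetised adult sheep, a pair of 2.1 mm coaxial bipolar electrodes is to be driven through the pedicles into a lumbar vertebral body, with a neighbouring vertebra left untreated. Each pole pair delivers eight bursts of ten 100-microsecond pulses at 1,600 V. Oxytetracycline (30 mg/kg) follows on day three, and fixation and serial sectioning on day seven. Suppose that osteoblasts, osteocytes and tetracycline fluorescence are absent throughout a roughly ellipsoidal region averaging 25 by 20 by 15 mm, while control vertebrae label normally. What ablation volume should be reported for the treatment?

Tetracycline is deposited where bone is actively mineralising, so its absence, together with the loss of osteoblasts and osteocytes, marks ablated tissue. Normal labelling in the control vertebrae confirms that the drug reached bone and that the processing preserved the signal.

The untreated vertebra received no needles, so we should consider whether insertion alone could account for the dead region. A 2.1 mm electrode crossing at most 25 mm of the zone occupies about 87 mm³, making roughly 0.17 cm³ for the pair. Crushing typically kills cells only in a thin rim around a track. Even allowing a generous 1 mm rim, the two tracks would total roughly 0.7 cm³, and they lie where the field is strongest, in tissue that the pulses would ablate anyway. To change the measurement, insertion would have to kill bone out to the boundary, many millimetres from the needles. That is implausible in cancellous bone with its richly interconnected blood supply, and needle injury would leave two narrow sleeves with active, labelled repair nearby. A continuous ellipsoid of this size is what the electric field would produce, so no subtraction is needed.

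The measured dimensions are full diameters, giving semi-axes of 12.5, 10 and 7.5 mm. The volume is therefore (4/3) × π × 12.5 × 10 × 7.5, or about 3,930 mm³. The ablation volume to report is approximately 3.9 cm³.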